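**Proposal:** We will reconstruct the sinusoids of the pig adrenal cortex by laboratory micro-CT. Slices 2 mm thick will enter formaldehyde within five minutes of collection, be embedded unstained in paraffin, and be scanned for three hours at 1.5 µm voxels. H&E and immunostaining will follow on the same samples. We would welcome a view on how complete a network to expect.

**Review:** Autolysis is the usual concern with adrenal tissue, but prompt fixation of thin slices deals with that. My attention goes to imaging a porous material after its pores have been filled. The closer the filling comes to the density of the framework, the weaker each boundary appears, and the finest passages tend to be lost first. Here wax will lie between cords of cortical cells, much as it lies between the cell plates of liver, where weak density contrast probably accounts for some poor scans. I suspect you may recover large vessels and too few small ones, making the cortex seem sparsely supplied.

That is only a suspicion. Unstained paraffin can yield cellular detail on laboratory instruments, and outcomes vary with both organ and laboratory. Add a preliminary stage using narrow cores, much longer scans, drift correction and phase retrieval. Judge it by whether channels seen in stained sections of those cores can be followed through the reconstruction.

Reserve fixed tissue for freeze-drying in case they cannot. Acidify with acetic acid, rinse in buffered saline followed by ultrapure water, dehydrate in ethanol, snap-freeze and dry to constant mass. Scan without stain, then rehydrate and embed. In liver this can expose the microanatomy while preserving H&E and certain immunostains, but support is slight and adrenal tissue needs its own validation.

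Liver may shrink to about 30% of its volume with its architecture largely preserved, and your figure could differ. Record dimensions before and after drying, inspect for cracks and ice damage, and compare every planned antibody with an adjacent piece processed conventionally.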